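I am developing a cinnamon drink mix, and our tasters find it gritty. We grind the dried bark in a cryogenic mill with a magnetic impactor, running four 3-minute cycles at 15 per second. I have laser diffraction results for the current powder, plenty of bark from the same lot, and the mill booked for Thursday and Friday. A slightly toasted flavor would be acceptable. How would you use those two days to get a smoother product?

Spend Thursday finding out whether a slower impactor does better. In this type of mill, particle size can fall and then climb again as the rate rises. Running flat out may roughly double the diameter, and adding cycles is unlikely to win that back.

Fill each vial with your normal production weight of bark. Precool for 5 minutes, keep your four 3-minute cycles, and allow 1 minute of cooling between them. Begin at 10 per second, then grind new bark at 8, 12 and 15. Avoid wider jumps, because the best region can be narrow.

Put all four powders through the analyzer and rank them by surface-weighted mean diameter, D[3,2] = 1/Σ(vᵢ/dᵢ). Here vᵢ is the fraction of total volume in the size class with diameter dᵢ. Look at D90 too, the size below which 90% of the volume lies, since your tasters will notice the largest fragments.

On Friday, hold the best rate and compare cycle lengths of 1, 2, 3, 4 and 5 minutes, always using four cycles. Adopt the earliest point at which the curve flattens. Then grind new loads at your preferred rate and its two neighbors to see whether the ranking holds. That check is worthwhile because the supporting evidence is limited to a single dried root and machine, and bark may behave differently.

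Since toasting is acceptable, finish by trying 15 minutes at 180 °C before milling. This can reduce size further, but it darkens the powder and alters its composition and solubility, so taste it again. Going to 18 minutes risks scorching and losing part of the improvement.

Should you lose the booking, four 4-minute cycles at 10 per second is a reasonable provisional recipe for this kind of mill only. A different spice, fill weight or vial calls for a new rate comparison.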